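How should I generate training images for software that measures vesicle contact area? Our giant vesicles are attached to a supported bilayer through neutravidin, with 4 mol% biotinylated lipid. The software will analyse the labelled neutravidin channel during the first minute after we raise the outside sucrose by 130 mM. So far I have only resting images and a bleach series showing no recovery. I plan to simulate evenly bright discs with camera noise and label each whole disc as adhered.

Put dark holes in those discs and label them as detached, or your software will learn to overestimate contact. Your shock should open water blisters that stretch the bonds and push them aside intact. Bleaching tests only thermal motion, a far weaker drive. At your crowded density, draw small, closely spaced holes near the edge, without bright rims, and leave the centre largely whole. Enlarge each disc by roughly the area of its holes. This layout has only qualitative experimental support, so compare it with real lipid and neutravidin images before training.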